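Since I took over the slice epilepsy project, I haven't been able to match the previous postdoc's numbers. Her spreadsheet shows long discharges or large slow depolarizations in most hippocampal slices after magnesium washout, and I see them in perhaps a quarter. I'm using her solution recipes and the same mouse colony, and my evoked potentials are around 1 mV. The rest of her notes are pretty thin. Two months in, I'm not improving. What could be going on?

My best bet is that she used a different chamber or slice preparation, neither of which would appear in a recipe. Evoked potentials of 1 mV suggest viable tissue, and a quarter is an ordinary yield for submerged mouse slices with flow over the top only.

Check the chamber first. Her large slow depolarizations sound like spreading depolarization, which in mouse slices occurs much more readily at an interface or with flow both above and below, probably through better oxygenation. Long discharges may benefit too. If she used an interface chamber, borrow it and run at 34°C and about 2 mL/min. If you stay submerged, use a dual superfusion chamber or raise the slice on mesh so solution passes underneath, at 5 to 6 mL/min and 33 to 34°C measured beside the tissue. That alone could close the gap, which you can check by running slices from one mouse both ways.

Next come slice anatomy and age. Long events often begin in entorhinal cortex, while isolated or dorsal hippocampus mostly gives brief bursts. Cut 400 µm horizontal ventral slices with the cortex attached. Match her recording dates to the colony records too, since mice two to three weeks old are considerably more susceptible than adults.

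You may also be counting differently. A high-pass filter removes slow shifts, so record DC-coupled, and watch for 60 to 90 minutes before calling a slice negative. Spreading depolarization usually starts in CA3 and often fails to reach CA1, so an electrode in CA1 undercounts it. Her spreadsheet might also omit slices she discarded. Her raw files are the quickest way to sort this out: the headers often retain filter settings, the traces show latency, and gaps in numbering hint at exclusions. Score ten by your own criteria, and send her a short email asking about chamber, temperature, cutting plane and electrode position.

Then try two or three young mice with all the favourable conditions together, recording in entorhinal cortex and CA3. If most slices respond, move back towards the conditions your project needs one at a time. If they don't, remake the solutions from fresh stocks and raise potassium to 5 mM. Adding 50 to 100 µM 4-AP is the fallback, although those results would no longer be directly comparable with hers.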